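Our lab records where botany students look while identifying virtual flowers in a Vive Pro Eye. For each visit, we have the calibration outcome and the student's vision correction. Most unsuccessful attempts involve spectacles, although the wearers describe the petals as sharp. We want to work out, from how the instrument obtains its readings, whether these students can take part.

Gaze is computed from images of eyes lit by infrared illuminators. Seeing petals requires only a clear path to the display. Spectacles can fold the bottom rubber flaps over the illuminators while leaving that path open, so sharp vision can accompany failed tracking. Fog also degrades the eye images.

It follows that you should restore illumination before excluding anyone. Warm the headset, fold the flaps down away from its lenses during fitting, confirm that they stay there, and recalibrate with spectacles on. Informal experience suggests this usually works, although gaze remains less accurate and precise.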